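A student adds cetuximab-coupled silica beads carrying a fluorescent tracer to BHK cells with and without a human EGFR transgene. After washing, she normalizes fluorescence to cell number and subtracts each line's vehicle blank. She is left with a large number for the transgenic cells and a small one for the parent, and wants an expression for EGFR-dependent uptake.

Measure both lines again under saturating free cetuximab. To see why, split uptake into human-receptor H, hamster-receptor E, and nonspecific N, with primes marking the parent:

U = H + E + N, and U′ = E′ + N′.

Subtracting lines leaves only H, even when the other terms match. Blocking instead leaves B = N and B′ = N′, so:

U − B = H + E, and U′ − B′ = E′.

The first is her answer. The second tests whether parental uptake is wholly nonspecific. Cetuximab's inability to bind mouse EGFR doesn't make E′ zero. It may be around 1% of U, though evidence is sparse and attribution requires knockdown.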